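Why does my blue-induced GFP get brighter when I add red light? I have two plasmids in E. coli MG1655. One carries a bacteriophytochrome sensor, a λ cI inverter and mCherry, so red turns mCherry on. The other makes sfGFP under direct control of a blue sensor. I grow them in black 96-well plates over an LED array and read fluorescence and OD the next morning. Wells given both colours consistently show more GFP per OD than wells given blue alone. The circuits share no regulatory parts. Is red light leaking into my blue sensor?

Before blaming the optics, consider that GFP may be suppressed in your blue-only wells. With red off, your inverter is producing plenty of cI to keep mCherry silent. High cI can reduce expression from a neighbouring circuit even without a designed operator there. Red light removes the repressor, so both reporters can rise together, although ribosome competition alone would predict less GFP.

Here is how to find out.

1. List the expected cI for your four conditions. It is high in the dark, high in moderate blue, low in red and low in both. Your dim GFP falls where cI is high, which fits.

2. Confirm that the blue plasmid encodes no cI. If both circuits used it, the common pool would create an AND gate.

3. Measure both reporters while varying both lights, starting from zero. Include very weak red, as half-maximal activation can occur at 1–2 µW/cm². Use mCherry to see whether bright blue trips the red sensor. If you dim by pulsing, multiply peak intensity by the on fraction to get the average.

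4. Subtract backgrounds and divide GFP by OD to get P. At a fixed, inducing blue level, take R = P(mCherry on) / P(mCherry off). R above one suggests suppression linked to the repressor, whereas R below one suggests burden. R close to one can mean either no interaction or two that offset each other.

5. Most importantly, repeat with the same red sensor minus the inverter. If red were acting on your blue sensor, GFP would still rise. If the rise vanishes, the inverter is implicated. Expect mCherry to respond backwards and perhaps reach only a seventh of its former maximum, so this is not a load-matched control.

6. You could also delete mCherry while retaining the inverter, which should preserve suppression but remove reporter burden. A binding-defective cI would address whether DNA binding is needed. These two are suggestions that have not been validated.

The effect has little evidence behind it so far, does not occur in every pairing and has no established mechanism or typical size. If you need independent channels, try an inverter-free red circuit and verify it on the same grid.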